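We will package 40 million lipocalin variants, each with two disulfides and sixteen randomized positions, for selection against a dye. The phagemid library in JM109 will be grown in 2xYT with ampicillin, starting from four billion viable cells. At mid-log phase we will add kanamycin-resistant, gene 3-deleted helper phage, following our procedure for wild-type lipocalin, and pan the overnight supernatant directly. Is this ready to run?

An undersized inoculum is the common fault in such drafts, but yours covers the library a hundredfold.

What the draft leaves untested is the move from one tolerated construct to millions of unknown ones, in a host susceptible to its own product. Any injurious member then has a chance to affect cells besides its own. JM109 is F-positive, so particles encoding harmful lipocalins could enter other producers, leaving you to pan far fewer phage than assumed and conclude that no dye binders exist.

For lipocalins this is only a suspicion. The known drop of several logs concerns a helical scaffold, and reinfection has not been established as its cause. Add these steps before committing the library.

1. Superinfect small cultures of wild type, library and a half-and-half mixture, and titer on TG1. If the library yields well, run the draft. A mixture far below half the wild-type yield indicates suppression by the library.
2. If the library yields poorly, transform F-negative DH5alpha with helper DNA and make it electrocompetent.
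3. Purify the pool from helper-free JM109 and electroporate it into those cells, aiming for 120 million transformants.
4. After recovery, grow overnight at 32°C in a non-baffled flask with 50 µg/mL ampicillin and 70 µg/mL kanamycin.
5. Titer and recover selected phagemids in F-positive cells, returning their purified plasmids to the helper-carrying DH5alpha for each round of production.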